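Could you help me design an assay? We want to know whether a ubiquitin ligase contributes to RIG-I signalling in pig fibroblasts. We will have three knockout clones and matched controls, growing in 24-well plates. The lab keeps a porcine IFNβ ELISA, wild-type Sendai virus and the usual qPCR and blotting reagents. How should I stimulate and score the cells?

Your shelf invites you to judge a branching pathway by one trigger and one product. A partial contributor can escape that test, since its importance may vary with both, and a trigger that interferes with the pathway may blur the difference further.

Here you could see matching ELISAs and wrongly drop the ligase. In mouse fibroblasts, wild-type Sendai induces strong, normal interferon without TRAF6, although TRAF6 contributes to RIG-I signalling. Viral antagonists are a plausible but unproven reason, and in pig cells the risk is only a suspicion.

To check, run wild-type virus beside established strains defective in the antagonists C or V, at the same dose and time. Add transfected in vitro-transcribed double-stranded RNA. Measure IFNα, IFNβ and IL-6, and follow NF-κB through IκBα transcripts, IRF7 through an IFNα time course, and IRF3 through dimerisation. If a defect appears, test whether restoring the ligase rescues it under that stimulus.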